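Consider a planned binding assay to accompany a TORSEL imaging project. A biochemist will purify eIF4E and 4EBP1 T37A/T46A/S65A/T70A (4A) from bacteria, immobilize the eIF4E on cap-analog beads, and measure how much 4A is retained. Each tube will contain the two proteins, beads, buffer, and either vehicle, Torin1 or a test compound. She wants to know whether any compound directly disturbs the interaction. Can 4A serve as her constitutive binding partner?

Yes. The concern about 4A belongs to puncta measurements in living cells. In 293T and U2OS cells, Torin1 increases clustering of the cytosolic 4A reporter, so an always-on imaging control calls for alanines at all of 4EBP1's serines and threonines. That response is not uniform across laboratories, and those doing the imaging should test it in their own cultures.

The contents of the tube settle the present case. There is no mTOR for Torin1 to inhibit, no kinase to modify the remaining residues, and no cellular machinery to adjust the supply of eIF4E. Whether the response in cells reflects further phosphorylation, as seems likely, or a shift in available eIF4E, neither process operates in this mixture. The 4A protein keeps its eIF4E-binding site, and further substitutions would remove no source of regulation here.

The biochemist should run an ordinary pull-down, using beads without eIF4E to measure background and comparing each compound with vehicle at equal protein input. She should use 4A as her constitutive binder, as planned.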